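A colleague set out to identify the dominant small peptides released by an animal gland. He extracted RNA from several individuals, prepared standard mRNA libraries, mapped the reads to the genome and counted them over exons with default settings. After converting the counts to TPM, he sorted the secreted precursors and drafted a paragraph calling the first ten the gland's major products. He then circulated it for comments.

**Review:** That claim is premature. Exon counts include the 3′ untranslated region, which in some peptide genes holds most of the reads and can lift a barely made product into the top ten. Recount from start codon to stop codon, dividing aligned bases by that interval's length. Express each depth per million of the summed coding-gene depths, average across individuals, and sort again. Look at where reads fall in both top tens, favouring the new order wherever untranslated reads caused disagreement. Support for this adjustment is slim, so test the secretion by mass spectrometry if feasible.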